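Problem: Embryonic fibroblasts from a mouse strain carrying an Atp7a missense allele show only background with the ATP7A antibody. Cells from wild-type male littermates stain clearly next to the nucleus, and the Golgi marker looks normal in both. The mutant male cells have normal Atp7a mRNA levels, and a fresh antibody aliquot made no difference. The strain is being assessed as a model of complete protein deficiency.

Run a Western blot before describing the strain as lacking ATP7A. Load equal amounts of mutant and wild-type lysate, with Atp7a-deleted cells to identify the specific band.

Staining reveals the endogenous protein mainly where it is packed into the trans-Golgi network. The same quantity scattered across the cell may be invisible, and fresh antibody will not change that. With a missense allele and normal mRNA, suspect a localisation defect first. To see the effect, load wild-type cells with copper and watch their signal fade. Also stain mutant cells after copper chelation to see whether a Golgi signal appears.

If the cells stay blank but the band is normal, the protein is present and fails to concentrate. The strain is then unsuitable as a protein null. If the band is weak, sequence RT-PCR products across the affected exon. When splicing is normal, compare cultures at 30 °C and 37 °C, where recovery in the cold supports misfolding.

This reasoning comes from a small number of human lines, so let the mouse blot decide.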